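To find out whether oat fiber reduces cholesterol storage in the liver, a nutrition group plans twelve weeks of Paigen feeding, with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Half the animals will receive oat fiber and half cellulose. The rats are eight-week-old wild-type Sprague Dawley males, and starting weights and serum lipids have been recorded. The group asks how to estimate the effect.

Circulating lipid rises when intake outruns clearance. Without ApoE, or with human ApoE2, clearance is poor, and this diet can kill whole groups in roughly two weeks, apparently through pulmonary edema in knockouts. These rats have normal ApoE and can tolerate months of feeding, so proceed as planned. Experience varies among laboratories, so confirm tolerance through routine welfare checks.

Both groups receive the same dietary lipid, so their difference estimates the fiber's effect. Calculate percent reduction as 100 × (1 − oat group mean / cellulose group mean), using cholesterol per gram of liver.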